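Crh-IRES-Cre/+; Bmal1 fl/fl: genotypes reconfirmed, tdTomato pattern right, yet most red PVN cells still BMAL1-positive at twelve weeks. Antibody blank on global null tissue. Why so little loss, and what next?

Most likely one Cre copy is too little for this pairing. The tdTomato reporter recombines very easily, so cells can turn red while leaving Bmal1 intact. Protein persistence is implausible by twelve weeks.

1. Intercross your mice for Cre/Cre; fl/fl (one pup in four), genotyping both wild-type and knock-in Crh alleles. Two copies don't work in every lab, so confirm BMAL1 loss by staining before expanding. Add Cre/Cre; Bmal1 +/+ controls, since the knock-in could disturb Crh.
2. Meanwhile, rescore thin confocal sections with DAPI against Cre-positive Bmal1 wild-type controls at the same circadian time, since neighboring nuclei can mislead in the dense PVN.
3. If staining persists, measure intact versus deleted alleles in sorted red cells, or use BaseScope against the floxed exon. Good deletion would suggest your antibody detects a residual truncated product.

If deletion stays poor or Cre-only controls are abnormal, breed Cre/+; Bmal1 fl/null so only one allele must recombine, with Cre-negative fl/null controls. The other fallback is PVN injection of AAV carrying Cre-dependent CRISPR against Bmal1, or AAV-Cre if you can sacrifice CRH specificity.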